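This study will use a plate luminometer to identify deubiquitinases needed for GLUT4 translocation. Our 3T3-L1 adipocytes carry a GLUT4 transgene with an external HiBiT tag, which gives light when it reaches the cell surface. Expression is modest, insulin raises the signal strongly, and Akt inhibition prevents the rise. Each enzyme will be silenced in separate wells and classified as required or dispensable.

Tagged GLUT4 can respond normally to drugs yet miss knockdown effects, so classification will await a comparison with parental cells. We will silence about ten known regulators in both lines, measuring luminescence in reporter cells, native surface GLUT4 in parental cells, and surface transferrin receptor in both. After dividing by non-targeting controls, we will regress reporter-line responses on parental responses. Acceptance requires a slope near one with scatter explained by replicate noise. If only transferrin receptor agrees, the reporter is at fault. Important negatives will be retested in parental cells before being called dispensable.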